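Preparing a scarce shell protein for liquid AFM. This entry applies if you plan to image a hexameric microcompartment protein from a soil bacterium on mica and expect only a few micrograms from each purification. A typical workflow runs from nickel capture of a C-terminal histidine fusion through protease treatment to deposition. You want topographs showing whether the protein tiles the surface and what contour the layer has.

The step to reconsider is protease treatment. In Synechocystis CcmK1, a cationic C-terminal tag helps anchor the protein to mica. Removing it raises the protein requirement about eightfold, makes magnesium necessary, and yields flat sheets in place of dished mosaics.

Begin with uncut protein. Apply 50–100 ng in 2 μL of 10 mM phosphate or MES, pH 6.5, containing 300 mM NaCl. Leave out magnesium and glutaraldehyde, and scan after 15–30 minutes.

Is this sure to work? No. It is the first thing to try, but the contrast isn't established beyond CcmK1. Tagged CcmK2 lies essentially flat, and C-terminally tagged CcmK4 is proteolyzed and fails to assemble. Check your protein on a gel, and move or omit a tag that causes degradation or insolubility.

Before describing contour, compare cut and uncut protein in one buffer at 60 and 500 ng, each with and without 5 mM magnesium chloride. This can expose dependence on preparation, though it cannot identify the native shape. If both assemble and shape never changes, use either. Otherwise, report each outcome with its conditions.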